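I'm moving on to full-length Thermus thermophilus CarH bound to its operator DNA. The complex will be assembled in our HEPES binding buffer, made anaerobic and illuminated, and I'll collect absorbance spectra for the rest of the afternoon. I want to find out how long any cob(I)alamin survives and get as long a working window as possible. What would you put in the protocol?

Put a side-by-side buffer comparison first. The isolated B12-binding domain loses Co(I) to Co(II) more quickly in Tris than in phosphate when oxygen is excluded. Nobody can infer from that alone that HEPES is harmless, or that phosphate will help your full-length complex. A tidy HEPES trace would tell you only how the complex behaves in HEPES.

Working in the dark, take two portions of one preparation and exchange them thoroughly, one into HEPES and one into phosphate. Give them the same DNA concentration, pH, ionic strength, temperature, degassing and light dose. Run several sealed cuvettes of each, reading 388 nm for Co(I) and 475 nm for Co(II).

Should the half-lives separate consistently, work in whichever buffer gives the longer window. The reason for the gap will remain unknown. Should they coincide, make sure that leaks or poor degassing aren't obscuring a difference. If they coincide after that, both buffers may still limit survival, so record the buffer composition, pH and temperature with the lifetime and carry on in HEPES.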